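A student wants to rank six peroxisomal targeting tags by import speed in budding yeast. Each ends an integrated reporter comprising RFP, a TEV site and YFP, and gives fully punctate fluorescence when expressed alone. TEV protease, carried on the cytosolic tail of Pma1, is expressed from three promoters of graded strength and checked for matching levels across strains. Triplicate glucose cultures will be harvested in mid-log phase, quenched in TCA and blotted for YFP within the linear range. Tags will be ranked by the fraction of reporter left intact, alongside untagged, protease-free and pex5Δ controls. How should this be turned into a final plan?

The assay sets import against cleavage. A reporter that enters the peroxisome quickly spends little time exposed to protease, so a faster tag should leave a larger intact fraction. This can distinguish tags that all look fully punctate at steady state. Cleaved YFP retains its tag and can still be imported, but it remains a smaller band and still records the earlier cut.

The ranking would mislead if something other than import preserved the reporter. A tag might hinder cleavage directly or through bound Pex5, but a whole folded YFP separates it from the TEV site, making substantial shielding unlikely. Aggregation or another import-independent form of protection should show up as excess intact reporter in the pex5Δ controls. Insufficient protease would also leave reporter intact, and the untagged control reveals that baseline. Matching protease levels across strains removes the most obvious source of unequal exposure.

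Cleavage could conversely occur after successful import. A soluble protease might enter peroxisomes in association with its substrate, but anchoring it to Pma1 makes that implausible. Cutting after lysis is prevented by the TCA quench, and the protease-free control identifies unrelated breakdown. A membrane-bound enzyme samples the cytosol unevenly, yet the reporters are nearly identical in size and should encounter it similarly. Glucose limits peroxisome abundance, but the punctate signals show that import works, and the result will simply apply to that growth condition.

The remaining risk is compression, with all tags appearing mostly intact or mostly cleaved. Three protease levels give a good chance of finding an informative range, and also show whether the order is consistent.

The plan should go ahead as written. Tags can be ranked by intact YFP signal as a fraction of intact plus cleaved signal, at the protease levels that avoid either extreme. The result is a relative order of import speed, with differences smaller than replicate variation reported as ties.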